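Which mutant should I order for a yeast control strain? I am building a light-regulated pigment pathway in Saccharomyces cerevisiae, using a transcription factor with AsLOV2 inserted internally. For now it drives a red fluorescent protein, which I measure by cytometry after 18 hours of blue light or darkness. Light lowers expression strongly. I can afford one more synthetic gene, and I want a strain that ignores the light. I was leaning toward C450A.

Order Q513L, counting residues as in full-length phototropin. It alters the glutamine that passes flavin changes to the Jα helix, and it can abolish an overnight response that survives removal of the cysteine.

With exposures as long as yours, even dim light can move the output of a strong C450V switch tenfold or more. Flavin photoreduction is a plausible reason. You should not assume C450A is safer, since it blocks the same step. The usual lit mimic, I532E/A536E, can keep switching too.

This advice rests on limited evidence from mammalian cells, and other labs' experience is mixed, so test it in your yeast. Grow the Q513L strain, the parent and a strain whose factor lacks AsLOV2 for the full 18 hours, both in darkness and at your working intensity. Measure nonfluorescent yeast as background, then calculate (dark − background)/(light − background).

Accept the control only if that ratio is close to one and its fluorescence resembles that of the dark-grown parent. The second requirement matters because a broken transcription factor also ignores light.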